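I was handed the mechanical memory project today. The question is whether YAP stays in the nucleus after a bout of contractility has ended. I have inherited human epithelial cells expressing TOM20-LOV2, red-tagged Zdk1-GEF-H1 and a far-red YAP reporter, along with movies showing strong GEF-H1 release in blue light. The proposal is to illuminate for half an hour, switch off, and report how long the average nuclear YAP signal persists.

Persistence only counts as memory if the stimulus has gone. Darkness resets LOV2 in tens of seconds, but GEF-H1 still has to find an anchor, and the plain version I have inherited tends to aggregate and retrieve it badly. YAP could simply be responding to leftover GEF-H1. The release movies cannot rule that out.

First, I will order an anchor with moxBFP between two coiled-coil linkers, separating TOM20 from LOV2. The blue channel goes at the very end of acquisition, because it would activate LOV2.

Second, I must plan on losing around half the cells even with that construct. For twenty usable cells, I will book time for forty or more.

Third, I need gentle illumination. I will start at about 3 µW near 427 nm for 30 minutes, reduce it in three steps over 10 minutes, and allow 33 minutes of darkness. The power needs calibrating against release on our microscope.

Fourth, I will read cytosolic GEF-H1 as the minimum epifluorescence in a patch clear of the nucleus and dense mitochondria. TIRF values could vary too much to pool across days.

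Fifth, each cell gets a recovery score, R = (F_lit − F_end)/(F_lit − F_base), from bleach-corrected readings at full release, after darkness and before light. One means full return, and zero means none. I will also look for reloaded mitochondria and for aggregates. Any decay fit gets a free plateau and a free rate.

Sixth, I will assess YAP persistence only in cells that recapture GEF-H1, using a criterion set before I look at YAP, and report the number excluded. A grand average would make successes and failures look like one partial recovery.

This guidance rests on one cargo in one line, and the redesign's benefit has not been quantified. I will therefore pilot the full schedule now. If our current cells recapture completely, I can keep them.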